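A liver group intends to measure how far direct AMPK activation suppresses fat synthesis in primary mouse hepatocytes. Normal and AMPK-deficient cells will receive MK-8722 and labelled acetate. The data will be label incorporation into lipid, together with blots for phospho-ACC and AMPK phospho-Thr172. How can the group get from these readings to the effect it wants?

Write the measurement schematically as:

Observed change = direct AMPK effect + stress acting through AMPK + stress acting elsewhere.

Deleting AMPK removes the first two terms together, so comparing genotypes cannot isolate the first. The stress terms must instead be kept small through dosing.

They deserve attention because making fat requires ATP, and 10 µM MK-8722 reduces mitochondrial ATP production within an hour in serum-free C2C12 muscle cells. Since 1 µM does not, it is the starting guess for hepatocytes, whose threshold is undetermined.

The group thus needs one indicator of activation, phospho-ACC, and one warning of possible stress, phospho-Thr172. It should read both across 0, 0.1, 0.3, 1, 2.5 and 10 µM under its labelling conditions, holding DMSO steady and including phenformin as a stress standard.

An ACC plateau that precedes the Thr172 rise identifies the dose to use, namely the plateau's lowest. Overlapping rises require an AMP/ATP or respiration measurement at the dose needed. An abnormal result means reducing the dose or choosing another compound, and a normal one means proceeding provisionally to acetate labelling at that dose.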